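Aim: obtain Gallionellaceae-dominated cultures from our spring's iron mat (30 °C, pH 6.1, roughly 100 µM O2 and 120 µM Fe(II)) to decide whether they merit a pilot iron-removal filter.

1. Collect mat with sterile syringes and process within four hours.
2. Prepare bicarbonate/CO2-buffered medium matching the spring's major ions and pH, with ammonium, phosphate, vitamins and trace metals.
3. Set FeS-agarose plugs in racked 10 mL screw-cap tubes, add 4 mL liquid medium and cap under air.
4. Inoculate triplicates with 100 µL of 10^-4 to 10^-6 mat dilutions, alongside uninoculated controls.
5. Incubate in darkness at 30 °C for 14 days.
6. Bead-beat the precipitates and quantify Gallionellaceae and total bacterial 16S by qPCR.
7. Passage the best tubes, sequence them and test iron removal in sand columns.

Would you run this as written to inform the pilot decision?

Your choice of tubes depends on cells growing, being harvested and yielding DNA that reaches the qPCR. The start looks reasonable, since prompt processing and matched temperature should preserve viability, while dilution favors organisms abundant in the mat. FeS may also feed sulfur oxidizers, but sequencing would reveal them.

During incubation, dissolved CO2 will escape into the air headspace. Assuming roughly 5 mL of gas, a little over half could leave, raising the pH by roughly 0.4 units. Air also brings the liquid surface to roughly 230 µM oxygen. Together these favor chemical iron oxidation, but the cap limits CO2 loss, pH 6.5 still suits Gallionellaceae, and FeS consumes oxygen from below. But can the cells stay where the oxygen suits them? They attach to the dense oxides they make, and ungelled medium lets those sink. Plugs set in racked tubes cover the whole floor, so cells will land on the oxygen-consuming FeS and risk starving.

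The smallest check is an oxygen microelectrode reading at the plug surface in one uninoculated tube after a few days. A value near 100 µM would clear the flat plug. A value near zero, which I expect, would mean that weak enrichment says little about your mat's potential.

I would change the geometry before inoculating. Set 1.5 mL of medium with 0.5% agarose as a base, tilt the tube 45°, and set 0.5–0.8 mL of FeS-agarose on one side, leaving a bare shelf to catch settling cells. Add 4 mL of liquid under air, and confirm in sterile tubes that the shelf approaches your spring's oxygen and Fe(II).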